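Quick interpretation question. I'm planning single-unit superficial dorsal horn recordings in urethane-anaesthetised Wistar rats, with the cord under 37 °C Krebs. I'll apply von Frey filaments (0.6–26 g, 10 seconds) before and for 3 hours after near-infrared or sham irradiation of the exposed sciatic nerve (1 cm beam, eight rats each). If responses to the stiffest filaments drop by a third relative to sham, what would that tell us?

Let's start with what the electrode sees: spikes from one dorsal horn neuron, driven by input from the paw and shaped by spinal circuitry. The stiffest filaments recruit high-threshold afferents as well as touch fibres, so fewer spikes suggests less transmission of strong mechanical input.

What would we see if the light did nothing? Over three hours, the exposed nerve could deteriorate, repeated pressing could change the response, and the unit could drift from the electrode. But sham rats share the surgery, timing and stimulation, and urethane gives long, stable anaesthesia. These effects would have to remove an extra third in the irradiated group alone, which is unlikely with stable spike waveforms and a moist nerve. Any light artefact at the electrode would end when the beam goes off.

Could heat give the same signal? The Krebs controls the cord's temperature, not the sciatic nerve's. Still, lasting thermal impairment generally needs temperatures well into the forties, whereas a degree or two of warming fades within minutes. Low-intensity light spread over a centimetre is unlikely to do that, although we need the power and a temperature reading beside the nerve before calling the effect non-thermal. Either way, it would be an effect of irradiation.

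So we would conclude that irradiating the sciatic nerve reduces superficial dorsal horn responses to strong, probably noxious, mechanical stimulation by about a third, consistent with an antinociceptive action on afferent input. If clear responses to weak filaments are preserved, that favours a preferential effect on high-threshold input over general conduction block. We would not yet know which fibres are affected, or whether an awake rat would feel less pain.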